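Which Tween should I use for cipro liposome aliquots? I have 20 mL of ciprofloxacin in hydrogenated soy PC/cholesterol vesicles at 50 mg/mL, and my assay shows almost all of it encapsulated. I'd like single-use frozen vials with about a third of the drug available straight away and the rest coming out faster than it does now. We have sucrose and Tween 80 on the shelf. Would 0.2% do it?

Order Tween 20 (polysorbate 20). Tween 80 tends to leave agglomerated lipid after thawing, even with sucrose. Brij 30 also freezes acceptably, but its burst is too small for you.

You can have your free third, but expect the rest to emerge about half as fast as it does now. Freezing crystallizes the drug inside, lowering the dissolved concentration that drives release. If speed matters more, skip freezing and use 0.2–0.4% Tween 20 under hypotonic conditions.

Otherwise, dilute to 12.5 mg/mL drug with 90 mg/mL sucrose and try several Tween 20 levels around 0.2%. Equilibrate for thirty minutes, then freeze 1 mL portions in liquid nitrogen. Thaw at room temperature, vortex, and discard anything that settles or grows cloudier over half an hour.

Promptly measure percent free drug at zero and thirty minutes in 50% serum at 37°C. R0 is your burst, and 100 × (R30 − R0)/(100 − R0) is release from the remainder. These expectations are thinly replicated, so run unfrozen and surfactant-free frozen controls too.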